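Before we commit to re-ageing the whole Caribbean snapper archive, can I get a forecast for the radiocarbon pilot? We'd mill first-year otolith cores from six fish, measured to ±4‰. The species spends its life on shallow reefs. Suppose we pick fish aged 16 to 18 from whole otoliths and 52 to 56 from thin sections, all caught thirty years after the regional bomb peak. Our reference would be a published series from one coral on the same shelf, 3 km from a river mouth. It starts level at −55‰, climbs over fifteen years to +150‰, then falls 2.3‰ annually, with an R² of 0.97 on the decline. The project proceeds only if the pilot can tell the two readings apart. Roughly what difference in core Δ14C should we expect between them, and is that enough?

The two readings place the cores on very different parts of the curve. Fish aged 16 to 18 formed their cores 12 to 14 years after the peak, when the reference gives about +118 to +122‰. Fish aged 52 to 56 formed theirs 22 to 26 years before the peak. Since the rise took fifteen years, that is 7 to 11 years before it began, on the plateau at −55‰. The separation is about 175‰, against a measurement error of 4‰.

River water could make the coral an imperfect match for the water the juveniles occupied. However, an offset would need to approach 90‰ to move either prediction even to the midpoint. The coral's plateau and peak are both ordinary for Caribbean surface water, which argues strongly against anything that large. Scatter or slope error on the decline matters still less, since even doubling the slope shifts the young prediction by only 30‰. Residence in deep, depleted water could make a young fish look old, but this species stays on shallow reefs.

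Milling beyond the core could add later carbonate to an old fish's sample. Even an assumed 10% contamination at the peak value would add only about 20‰, and reaching the midpoint would take over 40%, which is implausible for competent first-year coring across six fish.

The curve does limit precision. A plateau value establishes an age of at least about 45 years without confirming exactly 54, and +120‰ also occurs late in the rise, at an age in the low thirties. Neither ambiguity confuses the two readings under test.

The expected difference is roughly 175‰, with cores near +120‰ if the whole-otolith ages are right and near −55‰ if the section ages are right. With high confidence, six fish are enough to distinguish them, and the pilot should go ahead as designed.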